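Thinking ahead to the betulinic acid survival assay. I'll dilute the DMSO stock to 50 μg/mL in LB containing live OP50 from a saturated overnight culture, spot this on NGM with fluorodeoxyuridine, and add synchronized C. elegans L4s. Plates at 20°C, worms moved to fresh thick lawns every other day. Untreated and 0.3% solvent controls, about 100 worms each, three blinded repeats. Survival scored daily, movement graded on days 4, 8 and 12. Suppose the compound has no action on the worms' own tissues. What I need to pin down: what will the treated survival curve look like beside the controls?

A survival curve records when worms stop responding to touch, so it reflects anything that changes their time of death, including the quantity and condition of their food. With no action on worm tissues, betulinic acid could shift the curve only indirectly, most plausibly through the live OP50.

One possibility is that it inhibits bacterial growth enough to cause dietary restriction. That would require a large fall in available food, because worms on a thick lawn have far more than they can eat. Here the bacteria have already grown to saturation before meeting the compound, and fresh lawns are supplied every other day. Betulinic acid is also a bulky, very hydrophobic triterpenoid with little activity against E. coli, whose outer membrane and efflux pumps exclude such compounds well. The 50 μg/mL applies only to the spotted suspension, and much of it is unlikely to stay dissolved. Even modest growth inhibition would leave food in excess.

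A related possibility is that less vigorous bacteria colonise the ageing gut less readily, which can lengthen life without any food shortage. This would still need substantial killing or arrest of OP50, which is unlikely at this exposure. Any effect of fluorodeoxyuridine on the bacteria is shared by all groups.

The solvent could also give an apparent benefit against untreated plates. However, 0.3% DMSO in a small spot is diluted further into the agar, so its effect should be negligible, and the solvent control would reveal it.

The treated curve should therefore essentially overlie the solvent control, with the untreated curve close to both. All should show the same early plateau and subsequent decline, with median survival of roughly two to three weeks and no reproducible shift between groups. Movement grades on days 4, 8 and 12 should also decline in parallel.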